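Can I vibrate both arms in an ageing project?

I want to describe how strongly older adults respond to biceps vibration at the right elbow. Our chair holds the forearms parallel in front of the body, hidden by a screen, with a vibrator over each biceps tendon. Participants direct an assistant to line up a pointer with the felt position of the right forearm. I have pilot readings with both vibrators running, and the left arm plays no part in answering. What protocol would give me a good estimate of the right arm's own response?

Best answer: The most useful change is to rotate the left forearm outward by about 90°, keeping its elevation. An arm can affect the judgement without being used to answer. With parallel forearms, vibrating the second biceps shrinks the extension illusion by about 2–3°, or roughly a fifth, probably because the brain compares spindle signals from aligned arms. Rotation largely removes this influence. You can verify that as follows.

1. Cross the parallel and outward postures with left vibration on and off, always vibrating the right arm. Randomise at least three repeats of each condition.

2. Start every trial with a three-second flexor contraction of both arms at 30–50% effort, at the test angle, to standardise spindle history.

3. Record a baseline judgement. Vibrate at 70–80 Hz and about 1 mm for 30 seconds, then record another while vibration continues.

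4. Rest until the baseline recovers. Most of the illusion can persist half a minute after prolonged vibration ends.

5. Using angles above horizontal, calculate the illusion as baseline minus vibrated judgement. For each person and posture, subtract the two-arm illusion from the one-arm illusion.

6. Test whether that reduction is greater with parallel arms, using the posture-by-vibration interaction in a repeated-measures analysis. Choose the sample size for a 2° effect from pilot variability in the paired differences.

7. Have people judge the vibrated left arm in both postures. Similar illusions suggest that rotation has not simply weakened the stimulus.

8. As a cross-check, vibrate both parallel arms, take a judgement, then stop or continue left vibration for 30 seconds and take another. Expect roughly 3° more extension after stopping. The continuing condition controls for drift.

The evidence is narrow and concerns young men's right arms, so older adults may differ. Nobody knows how close the alignment must be, and the figures may not transfer to visible or moving arms, other muscles, or brief vibration.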